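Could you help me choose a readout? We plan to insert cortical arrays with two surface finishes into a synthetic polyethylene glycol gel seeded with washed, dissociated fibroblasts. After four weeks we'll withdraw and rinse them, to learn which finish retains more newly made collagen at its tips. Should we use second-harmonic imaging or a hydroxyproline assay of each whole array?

Most people would worry about rinsing off loose material, but you want only what stays attached.

A subtler issue is taking a common substance as proof of new growth, since borrowed material can give the same signal. Liver T cells, for instance, get mistaken for monocytes because they carry the marker CD14, probably picked up from neighbours. Likewise, an array leaving a brain can collect native pia, whose collagen then passes for scar.

For that to happen, old collagenous tissue must be present. Your gel has no pia and starts without collagen fibres, so any on the tips formed during culture.

Choose imaging, because a whole-array assay pools tips with shanks and base. Keep the settings constant and score the attached collagen as new.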